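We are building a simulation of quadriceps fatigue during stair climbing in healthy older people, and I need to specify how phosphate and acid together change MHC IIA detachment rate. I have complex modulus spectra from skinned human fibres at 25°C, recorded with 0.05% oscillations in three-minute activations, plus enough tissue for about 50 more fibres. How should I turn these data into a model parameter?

Simply scaling your 25°C effect could give the simulation the wrong sign, because phosphate with acidosis can slow IIA kinetics there yet quicken them at 37°C. Measure at 37°C, which fast fibres can tolerate for three minutes.

Fix the ends with glutaraldehyde, activate once at 15°C, warm while relaxed and keep your tiny oscillations. With roughly 55% IIA and 5% exclusions, 50 fibres should supply about 26 usable IIA records. Use their fatigue-to-control ratio of detachment rates. Survival evidence comes from one laboratory, so monitor tension and reject losses above 10%.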